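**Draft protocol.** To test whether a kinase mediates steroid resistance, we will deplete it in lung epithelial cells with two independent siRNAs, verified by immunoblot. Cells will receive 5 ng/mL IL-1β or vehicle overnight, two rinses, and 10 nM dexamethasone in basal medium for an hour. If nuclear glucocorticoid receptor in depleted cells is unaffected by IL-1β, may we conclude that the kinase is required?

**Comments.** Off-target silencing is reasonably covered by the two independent siRNAs.

However, the stimulus ends before the assay begins. An effect that needs continued input can vanish in that gap, even after a long buildup, and its absence then says nothing about your intervention. Here the rinses remove IL-1β, so cells with normal kinase would probably look unaffected too, and you could credit an irrelevant protein.

IL-1β cuts nuclear receptor by about 30% only when present both overnight and during the challenge. Neither exposure clearly works alone, for reasons unknown. Please revise as follows.

1. Add 5 ng/mL IL-1β to the dexamethasone medium for pretreated wells, keeping rinses identical throughout.
2. Include non-targeting siRNA wells, and express each group relative to its own steroid-only control.
3. Confirm that continuous exposure brings the non-targeting wells to roughly 70%.
4. Infer a role for the kinase only if depletion significantly reduces that inhibition.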